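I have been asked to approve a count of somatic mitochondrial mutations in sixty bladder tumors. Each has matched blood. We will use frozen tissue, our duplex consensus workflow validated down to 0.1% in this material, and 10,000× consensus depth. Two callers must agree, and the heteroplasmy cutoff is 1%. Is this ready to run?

Inherited variants are the obvious worry, but the matched blood deals with those. More interesting is that we tally rare mismatches over a great many sites, where a trickle of mistakes can exceed the real signal. Genotyping nuclei from amplified transcripts can likewise produce too many mutants, possibly through copying and barcode errors. With ordinary bulk tumor libraries, I would fear T>G-rich artifacts at 1–5% and default to 5%.

That inflation requires errors that reach the cutoff. Duplex sequencing accepts a change only when both strands of the same original molecule agree, which is much stricter than seeing reads in both directions. Our cutoff also sits tenfold above the limit validated for this material, so the necessary background is missing. I will approve the run at 1%.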